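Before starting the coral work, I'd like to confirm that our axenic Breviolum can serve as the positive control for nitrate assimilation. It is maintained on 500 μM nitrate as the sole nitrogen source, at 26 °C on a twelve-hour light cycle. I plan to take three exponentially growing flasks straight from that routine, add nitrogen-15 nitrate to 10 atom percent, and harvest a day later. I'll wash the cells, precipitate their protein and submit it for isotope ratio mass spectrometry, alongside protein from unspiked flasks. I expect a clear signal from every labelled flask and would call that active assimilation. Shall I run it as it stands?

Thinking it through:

An alga growing exponentially on nitrate alone has to be building protein from nitrate, so I expect strong labelling. To get a blank, something would have to stop assimilation or hide the tracer during that particular day.

The most credible cause would be suppression of nitrate use by ammonium, or a lag while cells induce the pathway. That could matter for symbionts freshly isolated from a host, but these cultures are already acclimated to nitrate and stay in their routine conditions. Assimilation may slow in darkness, but a full day includes the entire light period. Stored nitrogen could dilute the label initially, although reserves cannot sustain continued exponential growth without being replenished.

Could slow growth leave too little signal? Natural abundance is about 0.37 atom percent. If only a tenth of the harvested protein nitrogen came from the medium at 10 atom percent, the protein would reach roughly 1.3 atom percent. That is an enormous difference for isotope ratio mass spectrometry, and even a tenth of that incorporation would be easy to resolve. The 500 μM background is no obstacle, because the stated enrichment already accounts for it.

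A misleading positive also seems unlikely to me. The culture is axenic, so bacteria cannot account for the incorporation. Washing and protein precipitation should remove nearly all the unassimilated nitrate, and any nucleic acid carried into the pellet would itself contain assimilated nitrogen. The unspiked flasks provide the appropriate baseline.

Yes, run it as it stands. I am highly confident that all three labelled flasks will show clear enrichment, and active nitrate assimilation is the right interpretation of that result.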